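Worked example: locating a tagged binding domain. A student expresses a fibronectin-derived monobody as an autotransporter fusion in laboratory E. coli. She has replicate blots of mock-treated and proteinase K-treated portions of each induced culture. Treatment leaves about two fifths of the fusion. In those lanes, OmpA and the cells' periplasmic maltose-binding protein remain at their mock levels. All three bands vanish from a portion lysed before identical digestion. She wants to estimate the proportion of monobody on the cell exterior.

Most workers would begin by treating the fraction of fusion lost as the fraction exposed, and here that is correct.

Such a reading fails when a poorly tolerated fusion opens the envelope to protease. Soluble periplasmic proteins can then decline by roughly half although OmpA hardly moves, and internal fusion is digested along with them. In this example, however, maltose-binding protein is fully preserved in the expressing cells. It is soluble and periplasmic, and the lysed portion shows that the enzyme would have destroyed it on contact. Appreciable leakage is therefore excluded, and the analysis proceeds normally.

1. Quantify the bands from each matched pair, using exposures within the linear range of detection. If further replicates are needed, keep the digestion conditions the same. A typical treatment is 100 µg/ml proteinase K at 37 °C for 30 minutes, ended with PMSF.
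2. Divide each treated intensity by its mock value. The fusion gives about 0.4, and the soluble protein gives about 1.
3. Check that the gap between these values exceeds the variation among cultures.
4. Subtract the fusion's ratio from one. The accessible fraction is 1 − 0.4, or about 60%. There is no background loss to allow for and no reason to change the induction.
5. Complete the routine confirmation by immunofluorescence of unpermeabilized cells, with a displayed protein and a periplasmic protein as controls. While at the microscope, note any elongation under phase contrast.

The student should report that approximately 60% of the fusion is accessible at the surface, and show the control bands beside it. A round figure is appropriate because densitometry is only semi-quantitative. The surviving fusion need not all be internal, since tightly folded cargo can resist cleavage. Any monobody released from the cells would have to be measured separately in the medium.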